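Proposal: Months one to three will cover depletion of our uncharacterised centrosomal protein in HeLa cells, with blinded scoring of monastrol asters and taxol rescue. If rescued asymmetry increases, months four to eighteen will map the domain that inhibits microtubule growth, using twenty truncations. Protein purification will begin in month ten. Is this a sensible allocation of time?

Review: Fifteen months depend on a direction inferred from one indirect phenotype. Where too much and too little activity may look alike, repeating the observation adds confidence without separating them. Your asters could reflect the loss of a protein that builds microtubules, leaving you to hunt for an inhibitory domain that does not exist.

Taxol-rescued asymmetry can follow depletion of an assembly promoter, although nobody knows why and laboratories disagree. Put a checkpoint before the cloning. Move purification to month one, and test 1 µM protein under conditions where control tubulin does and does not assemble. In parallel, measure spindle regrowth after an hour on ice, with a zero time point. Design the truncation assay once these agree, and allow time for mitotic EB3 tracking if you intend to claim anything about plus-end speed.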